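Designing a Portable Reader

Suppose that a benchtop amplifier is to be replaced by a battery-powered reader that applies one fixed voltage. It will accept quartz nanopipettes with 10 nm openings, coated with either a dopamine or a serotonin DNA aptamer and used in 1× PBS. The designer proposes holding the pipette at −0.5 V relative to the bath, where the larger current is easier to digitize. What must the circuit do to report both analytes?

The circuit must reach positive bias, because these sensors respond on their low-current branch. There, dopamine decreases its sensor's current, whereas serotonin, despite having the same charge, increases its own. A reader fixed at −0.5 V could make working tips appear dead.

Provide a sweep from −0.5 to +0.5 V, and establish each tip's signal direction with blanks and standards. Have the firmware calculate (I − I₀)/I₀, where I is the sample current and I₀ the blank current, retaining the sign. Build the concentration readout on that quantity at +0.5 V.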